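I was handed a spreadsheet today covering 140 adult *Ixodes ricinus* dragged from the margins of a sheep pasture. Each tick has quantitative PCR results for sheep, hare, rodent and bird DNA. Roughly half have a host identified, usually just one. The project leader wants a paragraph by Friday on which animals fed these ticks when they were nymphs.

Ordinarily I would credit each detection to the latest meal, but larval host DNA can survive both molts and may appear about as often as nymphal DNA. Since assays miss meals, even a lone host could be the larval one. I will report every detection as "larval or nymphal meal, stage unresolved," and keep double detections if controls are clean and cross-reaction is excluded. Naming nymphal hosts requires nymphs collected from animals. Evidence on persistence is limited and mixed, so I should check our assay on adults reared on different blood at each stage.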